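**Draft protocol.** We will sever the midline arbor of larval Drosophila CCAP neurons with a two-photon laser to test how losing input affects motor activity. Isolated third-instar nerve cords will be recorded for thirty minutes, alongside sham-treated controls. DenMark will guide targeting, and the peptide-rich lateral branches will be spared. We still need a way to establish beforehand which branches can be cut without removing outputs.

**Comments.** The open step means certifying that something is absent when it may exist in an unexpected form. Tests built around the familiar form tend to give false clearance. For instance, searching DNA for two copies of a transcription factor's usual sequence can miss its commonest paired site, because close packing changes one half's preference.

The familiar form here is the dense-core peptide vesicle, which is probably what syt::GFP mostly reveals in these cells. Midline clear-vesicle synapses can escape it. You could cut outputs too, and attribute the whole effect to lost input. Bright puncta on spared branches would not exclude this.

Before cutting:

1. Compare syt::GFP, nsyb::GFP, DenMark and peptide staining in single-cell clones.
2. Classify branches with DenMark and nsyb::GFP as probably mixed, even without peptide or syt::GFP.
3. Check intended targets by serial-section immunogold electron microscopy for clustered clear vesicles or dense bars opposite postsynaptic thickenings.
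4. Treat a cut as removing only input if both reporters and the ultrastructure support that. Otherwise, describe it as potentially removing output as well.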